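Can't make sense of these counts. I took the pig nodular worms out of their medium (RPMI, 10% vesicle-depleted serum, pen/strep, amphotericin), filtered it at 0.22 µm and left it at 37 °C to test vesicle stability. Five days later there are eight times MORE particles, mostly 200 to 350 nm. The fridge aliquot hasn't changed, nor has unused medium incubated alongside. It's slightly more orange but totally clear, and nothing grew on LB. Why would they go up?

My best bet is that something is growing, most likely mycoplasma or a relative carried over with the worms. These can pass a 0.22 µm filter, tolerate your antimicrobials, leave medium clear and fail to grow on LB. The size, slight acidification and need for warmth all fit.

Less likely, worm proteins or small vesicles are aggregating into the detectable range, or worm enzymes are destabilising serum lipoproteins. Your unchanged blank argues against the medium simply precipitating.

Run a broad Mollicutes PCR on the warm, fridge and unused samples, pelleting about 1 mL of each at 16,000 g for 20 minutes. Also dilute the warm sample 1:100 into fresh medium, with and without a mycoplasma-active antibiotic such as Plasmocin at 25 µg/mL, and count at days 0 and 5. A renewed rise that the drug blocks means growth. If it rises but the PCR is negative, sequence 16S. If both tests are negative, pursue aggregation by electron microscopy.

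Meanwhile, keep this material away from cell cultures, and treat the fridge aliquot as contaminated too. For the repeat, wash the worms extensively and add ciprofloxacin to your usual drugs to cover mycoplasma, at 10 µg/mL in the washes and 5 µg/mL throughout culture. These doses aren't established for nodular worms, so compare mycoplasma, motility and vesicle activity with and without it. PCR each day's harvest and pool only the negatives, because mycoplasma purifies with vesicles. Then test stability using vesicles purified by size exclusion into sterile PBS. Filtering at 0.1 µm reduces carryover but costs you larger vesicles.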